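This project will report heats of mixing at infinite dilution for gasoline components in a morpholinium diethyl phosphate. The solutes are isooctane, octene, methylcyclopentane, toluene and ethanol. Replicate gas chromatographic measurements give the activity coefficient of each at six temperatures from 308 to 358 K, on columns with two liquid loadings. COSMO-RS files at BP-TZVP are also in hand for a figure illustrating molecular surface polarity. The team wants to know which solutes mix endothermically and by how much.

The analysis will use the standard regression of measured activity coefficients against reciprocal temperature. Every solute has measurements across the full range, and the calculations supply only an illustration, so no comparison of computational levels is needed.

Such a comparison matters when predicted γ∞ values stand in for missing data. In diethyl phosphate liquids, the economical BP-SVP-AM1 generally approaches hydrocarbon values most closely, from below. BP-TZVP falls further short, while BP-TZVPD-FINE overstates alkanes approximately tenfold despite being preferable for alcohols, ketones and ethers. That behavior is not consistent across laboratories, and anyone extending this work by prediction should check all three levels against the measurements for each family. None of these biases can enter the present enthalpies.

The work will proceed in six steps.

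1. We will compare results between the two column loadings. If they indicate interfacial adsorption, we will correct the retention data before fitting.
2. We will tabulate γ∞ on the usual mole fraction basis, counting each ion pair as one molecule. Uncertainties will include contributions from retention time, gas flow and solvent mass.
3. For each solute, we will fit ln γ∞ = a + b/T, with T in kelvin, and inspect the residuals for curvature.
4. We will calculate the partial molar excess enthalpy at infinite dilution as Rb, where R is the gas constant, and derive its 95% confidence interval from that of the slope.
5. We will classify mixing as endothermic when the whole interval is positive and exothermic when it is negative. An interval spanning zero will be reported as unresolved.
6. We will draw the polarity figure from the existing BP-TZVP files and state the level in its caption.

Conclusions will be limited to this liquid and the measured temperature range.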